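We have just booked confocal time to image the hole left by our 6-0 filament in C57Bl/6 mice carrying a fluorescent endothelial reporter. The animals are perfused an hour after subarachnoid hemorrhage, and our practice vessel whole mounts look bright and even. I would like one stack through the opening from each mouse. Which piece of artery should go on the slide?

Most people mount the bifurcation and anterior cerebral artery, but that usually leaves the hole behind. In C57Bl/6 mice, perforation generally appears to occur earlier, where the internal carotid turns sharply upon entering the cranium. Snip the vessel right at the carotid canal, in full view, mount it through to the proximal cerebral branches, and scan from the canal end. You need that length because sites differ from mouse to mouse, and probably by strain or filament gauge. This rests on few observations, so first confirm the exit in fresh cadavers with the filament retained.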